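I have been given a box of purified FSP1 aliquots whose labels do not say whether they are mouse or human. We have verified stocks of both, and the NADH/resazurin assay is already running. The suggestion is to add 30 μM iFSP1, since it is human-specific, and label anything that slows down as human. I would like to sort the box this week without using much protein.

That rule would have me labeling mouse protein as human. In this assay iFSP1 inhibits both purified enzymes, with IC50 values around 13 μM for mouse and 0.3 μM for human, so both slow substantially at 30 μM.

Identifying species by the difference is unvalidated. Those values come with ten times more mouse enzyme than human, which could inflate the gap. I first need curves for both verified stocks at one enzyme concentration, kept well below the inhibitor dose. I will normalize initial slopes to DMSO and fit against log dose over three independent runs.

Curves with equal Hill slopes are furthest apart at √(mouse IC50 × human IC50). That makes about 2 μM the first dose to try, adjusted to my own fits. There I am looking for the mouse reference to keep most of its activity and the human reference to lose most of it.

If they separate clearly, I will test the unknowns at that dose and the same enzyme concentration, and label each by the reference it matches. Otherwise, I will submit them for intact mass.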